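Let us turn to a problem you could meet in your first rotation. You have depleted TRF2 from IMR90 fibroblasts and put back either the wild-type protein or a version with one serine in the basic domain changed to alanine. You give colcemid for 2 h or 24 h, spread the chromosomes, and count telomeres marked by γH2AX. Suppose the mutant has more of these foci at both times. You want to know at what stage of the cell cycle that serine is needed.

Convention says to call the 2 h foci inherited from interphase and the later increase mitotic. That works because telomeres normally withstand about four hours of arrest. But the delay depends on TRF2, which you have just mutated, and one substitution can apparently shorten it. You could assign the whole early excess to the wrong phase.

So count foci in untreated interphase nuclei too, in three biological replicates. Check that depletion alone raises them and that wild-type TRF2 brings them down, or a negative result means nothing. Then calculate mutant mean minus wild-type rescue mean separately for nuclei, 2 h spreads and 24 h spreads. Never subtract nuclei from spreads, since they resolve foci differently.

If nuclei show an excess, the early foci may be partly inherited. If nuclei are normal while 2 h spreads are raised, mitotic deprotection has accelerated, and the conventional subtraction captures only its later part.

Remember that this timing is inferred from fixed cells. To look for a brief defect just before mitosis, score G2 nuclei and try shorter arrests.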